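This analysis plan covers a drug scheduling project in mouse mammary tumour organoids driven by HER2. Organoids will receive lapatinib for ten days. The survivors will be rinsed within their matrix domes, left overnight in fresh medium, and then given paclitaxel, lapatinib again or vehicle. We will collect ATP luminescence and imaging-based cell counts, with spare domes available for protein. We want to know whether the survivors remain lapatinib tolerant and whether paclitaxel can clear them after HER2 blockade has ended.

Only a rinse and one night separate prolonged lapatinib exposure from the next treatment, so HER2 cannot be assumed active at dosing. If suppression continues, the intended sequence is effectively a combination. The vehicle domes would also be inhibited, which could flatten the rechallenge curve with or without growth-rate correction. We lack direct evidence on recovery in these cultures and will establish it first.

**Receptor recovery.** Spare domes will undergo the identical rinse and be harvested after 0, 1, 3, 7 and 15 days, as well as at dosing and readout. Phospho-HER2 will be divided by total HER2 for washed organoids (W), organoids maintained on lapatinib (D) and untreated organoids (U). Fractional recovery is (W − D)/(U − D). This measurement governs all later conclusions. Phospho-ERK and phospho-AKT will not replace it, because other pathways can restore them.

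**Duration.** A pilot in untreated organoids will identify an assay long enough to show a clear lapatinib response. If inhibition falls short of half, we will lengthen the assay or use IC30.

**Groups.** We will assay previously untreated organoids, survivors still on lapatinib, survivors just washed, and survivors at the earliest HER2 recovery. The earliest point is chosen because additional time off drug may erase tolerance. Each group will be summarised relative to vehicle and to its own starting count.

**Scheduling test.** Recovered organoids will receive paclitaxel both alone and with lapatinib. A parallel lapatinib rechallenge, supported by viability-normalised caspase activity, will establish whether they are still tolerant.

**Reporting.** We will conclude that paclitaxel works after blockade has ended only if it kills alone and matched vehicle domes show recovered HER2 at dosing and readout. If tolerance and paclitaxel sensitivity decline together, dependence on blockade will remain undetermined. Without demonstrated recovery, we will describe responses in lapatinib-free medium at the stated interval and note that HER2 may still have been inhibited.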